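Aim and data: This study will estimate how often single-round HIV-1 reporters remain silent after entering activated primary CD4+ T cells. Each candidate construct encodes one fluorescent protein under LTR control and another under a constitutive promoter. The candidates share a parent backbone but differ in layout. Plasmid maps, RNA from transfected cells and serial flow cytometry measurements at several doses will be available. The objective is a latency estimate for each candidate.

Construct eligibility: Primary estimates will come from env-inactivated reporters whose constitutive cassette follows the second tat and rev coding exons, with Nef loss accepted. Cassettes between the exons can reduce Tat and Rev enough to mimic latency, so those constructs will be reported separately.

Outcome: The active fraction will equal double-positive cells divided by all constitutive-marker-positive cells. Its complement will be the silent fraction. Readings will continue past day five to distinguish delayed expression from lasting silence.

Comparison: Because silence declines with increasing inoculum, averages across doses will not be compared. We will regress active fraction on total infection by the Deming method, estimating the ratio of error variances from replicates. Contrasts will be restricted to infection levels that the constructs share.

Verification: Existing evidence on placement is narrow and conflicting. Each candidate's combined and individual tat and rev RNA levels will therefore be normalized to gag and checked against the parent. Low levels with poor induction by ordinary stimulation will prompt separate Tat and Rev rescue tests. Response to a strong drug cocktail will not count as validation.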